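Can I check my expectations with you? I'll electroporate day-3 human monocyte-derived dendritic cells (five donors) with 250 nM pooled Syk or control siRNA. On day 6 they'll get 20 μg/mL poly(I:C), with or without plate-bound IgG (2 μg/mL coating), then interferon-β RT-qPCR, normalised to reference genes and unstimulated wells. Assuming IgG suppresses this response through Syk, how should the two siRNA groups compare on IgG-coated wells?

Your prediction depends mainly on how much Syk protein remains on day 6. Electroporation at 250 nM should supply ample siRNA, and these cells barely divide, so it won't be diluted away. If the protein's half-life is roughly a day, 72 hours gives three half-lives, leaving about an eighth of the original pool plus whatever is still being made. A rough expectation is therefore 10–30% of control Syk.

Could that remainder sustain full suppression? Kinase pathways amplify, and immobilised IgG provides a persistent stimulus, so some signalling may survive. To erase the difference between your groups, though, a fifth or so of normal Syk would have to work as well as the full amount. That is possible, but your coating is modest and nothing suggests such a large reserve. Partial relief is the likelier outcome. A day-6 blot or intracellular stain would confirm depletion, and would be essential before reading a negative result as Syk independence.

Electroporated RNA can also trigger interferon and alter later responsiveness. Any acute induction should largely have faded after three days, however, and both groups receive the same pulse and dose. Your poly(I:C)-only wells let you account for any remaining difference in responsiveness.

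On IgG-coated wells, you should see more poly(I:C)-induced interferon-β mRNA with Syk siRNA than with control siRNA, approaching the level without IgG but probably not quite reaching it. For illustration, if IgG reduces the control response to 30%, the knockdown cells might retain 60–90%. Compare the ratio of poly(I:C) plus IgG to poly(I:C) alone within each donor and siRNA group, which also cancels the noisy unstimulated baseline. That ratio should move towards one after Syk knockdown.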